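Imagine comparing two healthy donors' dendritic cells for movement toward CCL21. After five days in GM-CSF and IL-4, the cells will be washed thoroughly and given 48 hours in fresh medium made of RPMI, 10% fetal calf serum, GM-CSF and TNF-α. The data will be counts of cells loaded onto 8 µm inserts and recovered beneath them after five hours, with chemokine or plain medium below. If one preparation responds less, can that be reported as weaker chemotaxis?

A score taken straight from the chemokine well would mistake some random wandering for attraction. The correction follows from how cells reach the lower chamber.

Load N cells. A fraction b crosses without any attractant, so the count over plain medium is M = Nb. CCL21 brings across an additional fraction s, making the count over chemokine C = N(b + s). Subtraction gives C − M = Ns, and hence:

Specific migration (%) = 100 × (C − M)/N.

Each preparation needs its own M, because background motility can differ.

This arithmetic cannot repair a loss in s caused by the culture itself. Such a loss occurs when IL-4 stays in the medium during TNF-α maturation, halving surface CCR7 or worse and reducing chemotaxis. Here, though, the cells are washed and transferred to medium whose only added cytokines are GM-CSF and TNF-α. Their IL-4 exposure ends with differentiation, so neither the protocol nor its interpretation needs changing.

Calculate specific migration from replicate wells, and report a consistently lower value as weaker chemotaxis in that preparation.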